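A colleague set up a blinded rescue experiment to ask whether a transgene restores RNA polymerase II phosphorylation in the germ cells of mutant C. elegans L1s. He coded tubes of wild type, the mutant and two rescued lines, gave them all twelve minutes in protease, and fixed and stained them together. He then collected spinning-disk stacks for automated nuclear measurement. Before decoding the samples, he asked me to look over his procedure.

The blinding is sound, but the shared twelve minutes needs changing. Lines without any recognized cuticle problem can require 7 minutes of pronase or 15–30, and some occasionally withstand 30. A slow-opening mutant beside a faster transgenic line could produce a convincing false rescue. Better optics cannot detect antibody that never entered.

I recommended repeating the preparation, still coded, with a separate stopping decision for each tube.

He should start with matched pellets of about 5 µL, never above 40 µL, and wash them in water. Each gets exactly 2 minutes in 200 µL of freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose), followed by 800 µL egg buffer, a 1-minute spin at 16,000 × g, and five egg buffer washes. Next comes 100 µL of pronase E, at 15 mg/mL in egg buffer and room temperature, with a few passes through a 25-gauge needle every minute.

The decisive step is inspecting 1–2 µL from each tube under a dissecting microscope every few minutes. At the first rise in fragments and single cells, while most cells still adjoin their neighbors, that tube receives 900 µL L-15 with fetal bovine serum. He should log the time, spin for 3 minutes at 1,300 × g, wash twice in the same medium, and fix.

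For analysis, he should verify somatic staining, divide each germ nucleus's mean intensity by its nearest somatic neighbor's in the same slice, and average within animals. This works only if genotype leaves the somatic signal alone. An unstained line that survived 30 minutes intact cannot be scored.

Because this timing advice rests on one laboratory's practice, without systematic testing against staining, I also suggested piloting all four lines and plotting ratio against digestion time for replicates of one.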